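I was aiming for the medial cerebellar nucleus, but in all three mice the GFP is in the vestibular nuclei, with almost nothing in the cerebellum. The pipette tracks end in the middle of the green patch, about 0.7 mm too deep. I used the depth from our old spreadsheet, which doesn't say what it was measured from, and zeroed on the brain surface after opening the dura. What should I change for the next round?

Most likely the spreadsheet depth was measured from the skull, either at bregma or over the target, and you applied it from the brain surface. The same overshoot in three mice, with GFP centered on the tip, points to a reference error.

- Go about 0.7 mm shallower, still zeroing on the brain surface. Check this against the atlas, where the medial nucleus lies roughly 2.1 to 2.4 mm below the cerebellar surface, and remember that fixed sections shrink a little.
- Confirm that your existing tracks pass through the medial nucleus. If they do, keep AP and ML. If not, check bregma and lambda leveling before adjusting them.
- Wick away CSF and zero under the microscope at first contact, since dimpling adds depth.
- Keep the volume around 30 to 50 nL and wait 5 to 10 minutes before withdrawing, as the fourth ventricle is close.

Before using more virus, inject dye or fluorescent beads in one terminal mouse of the same age and strain, with the corrected depth on one side and 0.2 mm shallower on the other. Sections will give you the answer by the next day. Record both skull and brain surface readings during that surgery, and add the reference point to the spreadsheet.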